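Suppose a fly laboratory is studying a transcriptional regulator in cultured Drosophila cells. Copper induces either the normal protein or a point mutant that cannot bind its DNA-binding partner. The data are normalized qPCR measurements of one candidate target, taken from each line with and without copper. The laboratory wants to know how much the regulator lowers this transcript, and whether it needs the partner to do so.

Start with what sets the measured abundance. Each line has a resting level, B. Copper and the burden of making extra protein multiply it by a shared factor, c. The particular protein multiplies it again, by w for the normal form or m for the mutant.

Induced levels are therefore Bcw and Bcm. Dividing by each line's uninduced level removes B and leaves cw and cm. Their ratio is w/m, which equals w only when m = 1. A ratio of one quarter could mean fourfold repression, or a halving set against a doubling.

Losing one binding site does not guarantee m = 1. TEAD-binding-defective YAP1, for instance, can raise T antigen in Merkel carcinoma cells although normal YAP1 lowers it. Whether this fly mutant has any such activity must be measured.

Three unknowns need a third measurement. Induce GFP from the same vector in parallel, so that its induced/uninduced ratio estimates c. Divide cw and cm by it, and test log2(w) and log2(m) separately against zero, two-sided. Finding w below 1, with m at or above 1, supports partner-dependent repression.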